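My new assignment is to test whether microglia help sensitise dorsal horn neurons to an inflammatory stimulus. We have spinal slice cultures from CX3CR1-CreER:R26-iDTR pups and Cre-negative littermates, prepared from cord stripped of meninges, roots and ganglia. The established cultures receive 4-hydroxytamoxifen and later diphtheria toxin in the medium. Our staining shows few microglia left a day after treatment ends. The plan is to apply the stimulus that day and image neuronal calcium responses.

The next-day measurement makes me pause, because it would be a problem in a living mouse of this line. There, the toxin kills dorsal root ganglion macrophages along with microglia, even three weeks after tamoxifen. Both can promote pain, so an early behavioural session would probably mix their contributions. I would then test three days after the last dose, when ganglion numbers should have recovered, and stain cord, ganglia and paw skin to check.

Our cultures, though, contain no ganglia, and the toxin is first applied in the dish. The donor pups never lost their ganglion macrophages, so no earlier effect can have carried over either. There is no ganglion population to wait for, and a delay would only give surviving microglia time to multiply. I will measure when depletion is strong, as planned.

1. I will allocate slices from each pup to toxin or vehicle, after identical 4-hydroxytamoxifen exposure. Toxin-treated Cre-negative slices will reveal effects unrelated to ablation.
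2. One day after treatment ends, I will record baseline activity, apply the stimulus and image every group with the same settings.
3. I will finish each recording with a high-potassium challenge to check that the neurons can still respond.
4. I will fix the imaged slices and stain for Iba1 and a neuronal marker, confirming that microglia were depleted and neurons preserved.
5. With group labels hidden, I will express each response as the change in fluorescence divided by baseline fluorescence, and compare treatments using the pup as the biological replicate.

A smaller response would support a role for the slice's resident CX3CR1-expressing cells, which are chiefly microglia. I will keep that conclusion to cultured cord, since these recordings do not measure pain behaviour. The imaging booking can stay where it is.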